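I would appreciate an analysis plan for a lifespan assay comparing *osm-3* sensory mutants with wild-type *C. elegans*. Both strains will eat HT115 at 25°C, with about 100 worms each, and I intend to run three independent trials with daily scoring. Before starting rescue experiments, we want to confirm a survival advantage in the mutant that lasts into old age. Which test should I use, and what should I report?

Use the ordinary logrank test. It can overlook a difference that is concentrated in early deaths and then fades, as when fertile wild-type worms at 25°C are fed HT115 instead of OP50. You are looking for a lasting gap between two genotypes on one food, and logrank is well suited to a lasting gap.

1. Write down the plan before starting. Name logrank as primary, set a two-sided significance level of 0.05, and define day 0 of adulthood.

2. Synchronize both strains and run them in parallel on the same batch of plates. Code the plates so that the scorer does not know the genotype, and transfer the adults away from their progeny while they are laying.

3. Record one row per worm, giving its strain, plate, trial, last day and fate. Score a worm as dead when it no longer responds to gentle touch. Censor lost worms at their last observation, using identical rules for both strains.

4. Overlay the Kaplan-Meier curves for each trial, so that readers can see the timing of the difference and how well it repeats.

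5. Run the test. At each death time, the expected number of mutant deaths is the total number of deaths multiplied by the mutants' share of the worms at risk. Sum observed minus expected deaths over all times, square that sum, divide by its variance, and compare the result with chi-squared on one degree of freedom. In R's survival package, `survdiff(Surv(day, dead) ~ strain + strata(trial), data = worms)` does this while keeping comparisons within trials.

6. Report the numbers of deaths and censored worms, the Kaplan-Meier mean lifespans and the ages at 75% mortality. For each trial, give the difference in means with an approximate 95% interval, calculated from their standard errors as difference ± 1.96 × √(SE₁² + SE₂²).

If logrank supports a mutant advantage and the trials agree in direction, go on to the rescue experiments.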